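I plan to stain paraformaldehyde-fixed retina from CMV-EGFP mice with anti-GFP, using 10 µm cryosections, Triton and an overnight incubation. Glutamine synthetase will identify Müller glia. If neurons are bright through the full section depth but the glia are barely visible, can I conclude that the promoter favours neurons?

Best answer: Most people would worry about penetration, but labelling throughout such thin sections largely settles that.

My concern is inferring absence from one probe in chemically altered material. A probe can arrive and still find its target covered. Clumped proteins, for instance, can seem to lack their lipid anchor until they are unfolded, probably because the clump buries it.

Your equivalent is GFP among fixative crosslinks. In fixed brain, GFP-expressing astrocytes can stain weakly beside bright neurons, probably through masking. Müller glia may or may not behave alike, but if they do, you would invent a promoter preference.

Before deciding, heat some sections ahead of blocking in 0.1 M Tris (pH 8.0) with 50 mM glycine, at 80°C for 15 minutes, and check that they stay on the slides. Compare them with unheated neighbours at identical settings, with transgene-negative retina in both sets. If more glia appear and the negatives stay blank, use heat throughout.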